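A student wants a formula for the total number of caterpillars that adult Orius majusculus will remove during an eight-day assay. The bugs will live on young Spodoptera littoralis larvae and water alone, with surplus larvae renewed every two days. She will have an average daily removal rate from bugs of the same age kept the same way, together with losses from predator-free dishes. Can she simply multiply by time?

Missing larvae comprise background losses plus predator removal. Subtracting the background and dividing by living predator-days gives a rate, r. Summing over days gives total removal = r × predator-days, provided the rate still applies.

That condition fails when rich food intervenes: alternating with Ephestia eggs every two days cuts removal per prey period to about a third. Her bugs eat only larvae, exactly like those supplying the rate, so it carries over. She should multiply as planned, using 8r for each bug that survives the assay.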